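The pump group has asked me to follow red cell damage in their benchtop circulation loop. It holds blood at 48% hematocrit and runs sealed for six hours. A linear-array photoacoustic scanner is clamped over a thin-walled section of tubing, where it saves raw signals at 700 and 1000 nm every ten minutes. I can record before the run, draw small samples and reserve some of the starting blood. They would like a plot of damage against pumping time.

No hemoglobin leaves a sealed loop, so it would be tempting to treat fading signal as drift and normalize it away. But concentrated blood gives weaker near-infrared signals as it lyses. Apparent hemoglobin follows the surviving cells, dropping by roughly a fifth when a fifth have burst. Free hemoglobin still absorbs, and the cause is unsettled, although reduced scattering may contribute. Above all, I need a good baseline and amplitudes that remain comparable with it.

1. I will spin the starting blood to get its hematocrit, H0, and record it in the tubing before damage accumulates.
2. I will fully lyse and clarify some reserved blood, then mix it with unlysed blood to make standards spanning 0–30% lysis. I will assay their total hemoglobin, since pigment discarded with debris would imitate the effect.
3. I will measure the standards and the loop with identical tubing, probe position and analysis region. Automatic image scaling stays off, and peak-to-peak amplitudes get divided by incident fluence and gain.
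4. At both wavelengths I will write P = εHb·a + εHbO2·b, where the ε values are extinction coefficients, and solve for a and b. Apparent hemoglobin is T = a + b, and saturation is b/T.
5. With the starting value T0, I will calculate lysis as 1 − T/T0 and intact hematocrit as H0·T/T0.
6. I will fit estimated against known lysis in the standards and correct each time point before plotting, because raw estimates can run ten points high or more at heavier lysis.
7. I will check drawn samples by spun hematocrit, verify saturation separately and set a detection limit from replicates. Lysis of around 5% may be invisible, whereas 20% should be clear.

The evidence behind this is narrow, so my own standards must establish the slope for this scanner and flow rate.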